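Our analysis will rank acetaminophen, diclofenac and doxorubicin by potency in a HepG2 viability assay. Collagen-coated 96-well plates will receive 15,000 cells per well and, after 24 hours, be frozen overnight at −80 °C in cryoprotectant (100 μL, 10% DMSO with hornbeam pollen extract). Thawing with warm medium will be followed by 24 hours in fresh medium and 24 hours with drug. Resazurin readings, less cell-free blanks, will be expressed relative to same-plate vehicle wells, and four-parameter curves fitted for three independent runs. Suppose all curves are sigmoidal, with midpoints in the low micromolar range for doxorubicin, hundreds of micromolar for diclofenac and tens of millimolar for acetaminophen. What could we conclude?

The cells will meet the drugs only 24 hours after thawing, so residual stress could make them easier to kill and lower the curve midpoints. To change the ranking, however, it would have to sensitise them to one drug far more than to its neighbour. Adjacent midpoints here are separated by roughly a hundredfold, so even a selective shift of two- or threefold would leave the order intact, and a shared shift would not affect it at all.

The design also limits the effect. Much of the delayed death from freezing occurs during the first day, before dosing, and the medium change removes most of the cryoprotectant. The vehicle wells will have undergone the same freezing and recovery on the same plate, so normalising to them accounts for general cell loss and reduced resazurin metabolism. Freezing is therefore not a credible explanation for separations this large.

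We will fit each run separately and report each drug's geometric mean IC50, with a 95% confidence interval calculated from the three log-transformed values. Sigmoidal curves in the stated ranges will support the conclusion that doxorubicin is the most potent, diclofenac is intermediate and acetaminophen is the least potent at reducing HepG2 viability, as measured by resazurin after 24 hours of exposure. Roughly two orders of magnitude separate each drug from the next, and about four separate doxorubicin from acetaminophen.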